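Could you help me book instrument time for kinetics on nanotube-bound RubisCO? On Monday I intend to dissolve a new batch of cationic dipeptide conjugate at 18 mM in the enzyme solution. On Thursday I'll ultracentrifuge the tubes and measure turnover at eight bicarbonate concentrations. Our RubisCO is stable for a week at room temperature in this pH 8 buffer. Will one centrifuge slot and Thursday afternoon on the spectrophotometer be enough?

Three days on the bench would ordinarily raise fears about enzyme decay, but your stability window covers that.

I'm more concerned with what accompanies the protein during the wait. Starting everything together exposes it to the raw ingredients of its scaffold, and those can impair an enzyme that works well on the completed surface. In your case, dissolved conjugate inhibits RubisCO although the nanotubes hardly do, and new powder has had little opportunity to assemble in storage. Thursday's turnover would come out low, and you would report the deficit as a property of bound enzyme.

Book two centrifuge slots and move the kinetics to Friday, so that you can build the tubes and remove the monomer before adding RubisCO. On Monday, briefly sonicate the peptide in buffer alone and leave it at room temperature. On Thursday, spin at about 400,000 g for one hour at 4 °C, discard the supernatant, and resuspend in fresh buffer. Add enzyme that afternoon and allow 16–20 hours at 4 °C. On Friday morning, pellet and resuspend again, then run your bicarbonate series beside a matched free-enzyme control.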